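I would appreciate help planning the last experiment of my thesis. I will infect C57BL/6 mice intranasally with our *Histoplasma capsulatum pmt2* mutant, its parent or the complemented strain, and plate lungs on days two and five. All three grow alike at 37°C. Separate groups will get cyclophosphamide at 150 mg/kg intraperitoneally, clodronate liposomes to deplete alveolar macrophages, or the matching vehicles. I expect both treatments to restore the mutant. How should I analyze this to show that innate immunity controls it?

Expect full rescue with cyclophosphamide and none with macrophage depletion, and add temperature measurements before you start. This mutant barely grows on agar at 38°C, which your mice will approach every night from a daytime level near 36.5°C. Cyclophosphamide will cool them by about 1°C within a day. That is the likely reason it rescues, and your 37°C control cannot reveal it.

Begin at the bench, since this will do most to shape your conclusion. Set up dilution spots and broth curves for the three strains at 36, 37 and 38°C. With only a degree between conditions, check the medium itself with a calibrated probe and aim for ±0.2°C. The broth defect may be milder. Complete at least three independent runs and express the mutant's growth rate as a fraction of the parent's, because the parent slows too. That fraction should fall with heat, and complementation should correct it.

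In the animals, record core temperature in every treatment group, by telemetry if available. Start before infection and continue day and night through day five. Working-hours readings will miss the peak.

For each treatment and harvest day, use this formula:

Deficit = mean log10 parent burden − mean log10 mutant burden.

A smaller deficit than with vehicle demonstrates rescue, but leaves its cause open.

The clodronate arm is a workable test of alveolar macrophages, as long as you confirm their loss and an unchanged temperature. A negative result will not exclude immunity, however. Cyclophosphamide acts more broadly and could be removing several overlapping defenses.

Should your thesis need the cause settled, first try a cyclophosphamide group warmed to the controls' core temperatures. A returning deficit would support cooling, and continued rescue would support immunosuppression or another effect of the drug.

Set up the 38°C plates now, and frame the chapter around a mutant that is probably limited by body heat.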